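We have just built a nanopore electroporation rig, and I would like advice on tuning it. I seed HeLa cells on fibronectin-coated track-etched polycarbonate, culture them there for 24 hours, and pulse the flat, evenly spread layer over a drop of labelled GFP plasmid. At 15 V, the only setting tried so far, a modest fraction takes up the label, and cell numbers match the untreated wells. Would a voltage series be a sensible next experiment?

Yes, go ahead with the voltage series. The membrane surface becomes the first suspect when suspended cells are spun down and pulsed within minutes. Under those conditions polycarbonate, even with fibronectin, can deliver very little, probably because cells have not yet sealed over the pores, and an alumina coating helps. Your cells have had 24 hours to attach and are visibly spread. Fibronectin is an established choice for that format, so keep it.

Try 15, 20, 25 and 30 V while holding pulse width, frequency, electrode gap, seeding density and plasmid concentration constant. Include untreated cells, plus cells pulsed without plasmid at each voltage. Measure the label immediately in part of each sample. Reseed a known number from the remainder, and record GFP expression and absolute cell count at 48 hours. Counting matters because a viability stain misses cells that have detached and washed away.

Take the lowest voltage that gives enough live, expressing cells for your purpose, and confirm it on separate days, since the best setting depends on your rig.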